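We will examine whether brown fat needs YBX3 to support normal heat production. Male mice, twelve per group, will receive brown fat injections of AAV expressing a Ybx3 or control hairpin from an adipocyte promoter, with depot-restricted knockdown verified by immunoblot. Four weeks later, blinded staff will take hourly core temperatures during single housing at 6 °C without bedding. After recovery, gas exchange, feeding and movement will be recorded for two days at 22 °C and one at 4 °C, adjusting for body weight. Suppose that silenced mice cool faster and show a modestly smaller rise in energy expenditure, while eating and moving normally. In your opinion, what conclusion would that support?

That result would support the conclusion that brown adipocytes need YBX3 for a full thermogenic response to cold in male mice. The modest deficit in energy expenditure suggests that heat production is impaired but not abolished.

The two measurements reinforce each other. Faster cooling alone could reflect greater heat loss, but a smaller rise in energy expenditure points to reduced heat production. Normal feeding and movement argue against undereating, inactivity or general illness, and the analysis accounts for body weight. The control hairpin matches the groups for injection and viral exposure, while single housing without bedding removes huddling and nesting as sources of variation.

Shivering also contributes to both readouts, so could it explain the difference? The silenced mice would have to shiver less than controls, yet the hairpin is driven by an adipocyte promoter and knockdown is verified as restricted to the depot. There is little reason to expect impaired muscle function, especially with normal movement. Both groups face the same cold, and mice with weaker brown fat would be expected to shiver more. That compensation would narrow the gap, so the whole-animal measurements may, if anything, understate the defect in the tissue.

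The design is therefore suited to the question, and the authors could reasonably report that knocking down YBX3 in brown fat blunts cold-induced heat production and weakens the defence of core temperature.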